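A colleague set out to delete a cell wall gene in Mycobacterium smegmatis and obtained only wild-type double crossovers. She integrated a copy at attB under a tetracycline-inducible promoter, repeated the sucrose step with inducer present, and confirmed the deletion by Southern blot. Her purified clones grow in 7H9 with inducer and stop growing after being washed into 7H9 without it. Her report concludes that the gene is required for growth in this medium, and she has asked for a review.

The telling detail is that established clones stop growing when the inducer is removed. An essentiality claim is doubtful when it rests only on deletions appearing in a merodiploid, since the extra copy might merely help mutants through recombination, competition or sucrose selection. That situation calls for exchanging the copy for an empty vector.

Her growth arrest occurs in pure culture, with no crossover to complete, no wild-type competitors and no sucrose. It therefore reflects a need for the gene during growth itself. The conclusion is sound for this medium, and the report can go forward.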